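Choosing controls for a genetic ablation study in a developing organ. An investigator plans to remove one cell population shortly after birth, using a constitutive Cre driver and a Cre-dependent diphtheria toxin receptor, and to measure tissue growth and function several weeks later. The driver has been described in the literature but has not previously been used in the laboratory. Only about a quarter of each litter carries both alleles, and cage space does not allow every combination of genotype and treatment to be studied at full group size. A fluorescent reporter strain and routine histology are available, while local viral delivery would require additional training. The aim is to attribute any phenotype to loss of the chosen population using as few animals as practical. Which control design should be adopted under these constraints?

The main comparison should be between double-positive animals and their Cre-positive, receptor-negative littermates, with both given toxin. This matches toxin exposure, litter and any effect of the Cre allele, and only these two groups need to be at full size. Smaller groups of vehicle-treated double positives and toxin-treated receptor-only littermates, around three or four each, will reveal gross effects of receptor expression or leakiness. Either should be expanded if it looks abnormal.

Before that, the driver should be crossed to the reporter and examined at the intended dosing age, in the target organ and other major tissues. Constitutive Cre can sensitise any lineage that has ever expressed it, and no genotype control can separate loss of the intended cells from loss of those others. Even faint labelling matters, since little receptor is needed for killing, and it can disappear by the endpoint despite permanent recombination. A small dose pilot should then confirm depletion by histology and count survivors in the other labelled populations. Off-target death may peak briefly several days after dosing, and its timing is unknown for this driver, so the pilot should sample the first week, daily if numbers allow.

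If expression is suitably restricted, systemic toxin is sufficient. If it extends to tissues that could affect growth or function, local low-dose toxin or another driver is preferable, and viral training becomes worthwhile if neither works.

Groups should be balanced by sex and litter and assessed blind, with body weight recorded to distinguish organ effects from general poor growth. Breeding Cre heterozygotes to receptor homozygotes raises the double-positive yield to half, but leaves only receptor-only controls, so it is best adopted once Cre alone has proved harmless.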